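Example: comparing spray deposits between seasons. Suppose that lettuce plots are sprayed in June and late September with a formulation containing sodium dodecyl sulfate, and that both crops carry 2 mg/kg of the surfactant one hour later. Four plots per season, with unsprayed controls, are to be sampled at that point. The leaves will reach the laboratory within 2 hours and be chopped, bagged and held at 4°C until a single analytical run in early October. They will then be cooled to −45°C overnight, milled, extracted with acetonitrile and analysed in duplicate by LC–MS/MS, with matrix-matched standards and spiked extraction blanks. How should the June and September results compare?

The June samples should read much lower than the September samples, possibly near the detection limit, even though both crops carried 2 mg/kg when picked. The difference would arise in the refrigerator.

The June leaves will spend more than three months at 4°C, whereas the September leaves will spend roughly one to two weeks there. Sodium dodecyl sulfate is readily biodegraded. Bacteria that make alkyl sulfatases, including pseudomonads common on lettuce, remove its sulfate group, and the resulting dodecanol is invisible to an assay for the parent compound. Many of these bacteria grow at 4°C, and chopping supplies them with moisture and nutrients. Bagged, chopped lettuce spoils within a few weeks, so the June material will have long since decayed, giving a large bacterial population ample time to consume a trace residue. The exact loss cannot be predicted, and the September samples may also fall appreciably below 2 mg/kg.

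The planned checks would not reveal this. Matrix-matched standards correct for effects on ionisation, and blanks spiked at extraction measure recovery from that step onward. Unsprayed controls show background contamination, while replicate plots and duplicate analyses could agree well because they share the same storage history. Cooling to −45°C just before milling cannot restore what has already gone. Since storage time is tied completely to season, the results could easily be misread as poorer spray deposition in June.

The leaves should instead be frozen on arrival, at −20°C or preferably colder, and kept frozen through milling. Portions of untreated lettuce should be spiked at 2 mg/kg at each harvest and stored alongside them to measure storage losses. Alternatively, each harvest could be extracted and analysed promptly with shared quality control samples. With the residue preserved, both seasons should give about 2 mg/kg.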